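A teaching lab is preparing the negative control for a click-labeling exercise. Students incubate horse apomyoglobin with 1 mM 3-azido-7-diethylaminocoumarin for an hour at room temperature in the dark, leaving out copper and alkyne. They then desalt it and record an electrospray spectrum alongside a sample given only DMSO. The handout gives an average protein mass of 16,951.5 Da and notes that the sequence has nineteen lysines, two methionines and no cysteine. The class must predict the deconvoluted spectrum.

An intact mass reports covalent changes whether or not they were intended, so a prediction depends on which reactive groups are actually in the tube.

**Question 1. When can an azide change a protein's mass without copper or alkyne?**

It can happen when an aryl or heteroaryl azide at millimolar concentration meets a reactive free cysteine. Within an hour at room temperature, the thiol can attack the azide and release nitrogen, leaving a sulfenamide. The shift is the average azide mass minus 28.01 Da, which for this dye is 258.28 − 28.01 = +230.27 Da. A sulfur-loss species at −32.06 Da can also appear. The evidence comes from one unusually reactive cysteine and one azide, so it justifies looking for both products but does not predict their amounts.

**Question 2. What should the class predict for this sample?**

They should predict unmodified protein at 16,951.5 Da. The dye and its concentration fit the conditions above, but this protein has no cysteine and therefore no thiol to attack the azide. Methionine contains sulfur as a thioether, which cannot stand in for the thiol. The incubation was also dark, so the azide was not photoactivated. The usual expectation of no reaction is right, and neither extra product belongs in the table.

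**Question 3. How should they analyze the data?**

First, they should deconvolute the dye-treated and DMSO spectra with identical settings. Second, they should check that the DMSO sample matches the calculated mass within the instrument's tolerance. Third, they should overlay the spectra and assign shared minor peaks in the ordinary way, such as sodium adducts near +22 Da or oxidation near +16 Da. Finally, if the main masses agree and no new peak appears, they should report no detectable covalent labeling. A thiol-blocked control would add nothing, because there is no thiol to block.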